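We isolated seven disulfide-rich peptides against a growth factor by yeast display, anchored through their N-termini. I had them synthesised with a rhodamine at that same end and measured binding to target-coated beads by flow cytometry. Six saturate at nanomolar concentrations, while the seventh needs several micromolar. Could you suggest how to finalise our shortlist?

Keep the seventh until you have tested it without rhodamine. Tolerating a yeast anchor does not establish that a terminus tolerates dye, and an obstructed nanomolar binder can look micromolar. Order all seven unlabelled, measure them by surface plasmon resonance, and shortlist on those affinities. For further bead assays, also make C-terminal conjugates and use whichever form agrees with the unlabelled Kd within a few-fold. It is unclear how often labels interfere this badly, and repeating your current titration cannot tell you. Drop the seventh if its unlabelled form also binds poorly.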